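Seeing heart-derived cells stop dividing in antimycin A, a quick reader credits blocked respiration. Yet one lot of this inhibitor can arrest them while others barely slow growth. Nobody knows why, and repeats from the same vial only reinforce the mistake.

Likewise, arteries from rats euthanized with one pentobarbital brand can seem insensitive to flow, while the same dose of another leaves them responsive, possibly because of additives. In both cases, a peculiarity of the supply passes for biology.

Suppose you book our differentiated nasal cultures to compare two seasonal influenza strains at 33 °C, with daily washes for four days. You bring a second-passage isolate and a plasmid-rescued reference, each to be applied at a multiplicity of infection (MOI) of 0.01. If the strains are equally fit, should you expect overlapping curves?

Your two stocks are effectively two brands, matched on dose but made differently, so whatever else they contain will be scored as a strain property. With influenza, the passaged isolate can fall behind at 0.01 and 0.1 while equaling the rescued virus at 0.001. The probable culprits are defective particles that escape titration and hinder intact virus. Your curves could therefore separate without any fitness difference.

We advise against relying on 0.01 as a sufficiently low dose. Book at least three inserts per strain at each of 0.001, 0.01 and 0.1, all from one culture batch, and name 0.001 as your primary comparison. The evidence is limited and thresholds will vary by stock, so keep the series. If the isolate lags only at the upper doses, report a probable stock artifact and repeat 0.001 and 0.1 with an independently prepared stock.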